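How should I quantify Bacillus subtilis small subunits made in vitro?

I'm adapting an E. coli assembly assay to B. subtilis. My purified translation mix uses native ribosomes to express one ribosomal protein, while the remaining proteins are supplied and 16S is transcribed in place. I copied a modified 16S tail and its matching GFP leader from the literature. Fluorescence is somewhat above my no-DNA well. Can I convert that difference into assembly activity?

The natural first move is to subtract the no-DNA well and credit the remainder to assembly. However, that well lacks reporter, so it cannot reveal native ribosomes making GFP. Freshly built subunits tend to be feeble, and a little native translation could account for everything you see.

Start by giving native ribosomes your reporter and, separately, one with a normal Shine–Dalgarno (SD) sequence. After blank subtraction, divide the first output by the second. That is your leak. Even with E. coli the evidence is mixed, running from undetectable to about 10%.

If yours is at background, keep the pair. Otherwise, consider using the pyrimidine-rich complement of the standard strong SD, with a complemented anti-SD in your 16S. Maintain antiparallel pairing and the distance to the start codon. In E. coli this can lower leak to about 2%, essentially background, but it depends strongly on bS1. It may not transfer to Bacillus, so remeasure leak and check discrimination, meaning engineered output divided by native output on that reporter.

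Leave a normal SD on the ribosomal protein gene. It's fine if new subunits read that too, because only GFP must be exclusive.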